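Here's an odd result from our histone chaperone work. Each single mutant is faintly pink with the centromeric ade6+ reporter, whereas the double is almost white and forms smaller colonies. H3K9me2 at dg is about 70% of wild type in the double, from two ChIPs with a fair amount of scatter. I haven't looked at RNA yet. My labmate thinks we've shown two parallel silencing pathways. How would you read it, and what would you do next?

I'd read it as a possible genetic interaction, but you haven't shown parallel pathways. Two partial defects in one pathway can also add up, and colour is too nonlinear to separate those models. The double may also look whiter simply because small, slow colonies often accumulate less pigment.

The ChIP doesn't settle it, since 70% from two scattered experiments could be no change. Equally, silencing can fail with much of the H3K9me2 intact, particularly at the native repeats.

I'd do the RNA first, and work in this order:

1. Run RT-qPCR for dg, dh and ade6+ in wild type, both singles, the double and clr4Δ. Use three independent cultures, including separate isolates of the double, with no-RT controls and act1 plus a second reference. Make sure the ade6+ primers don't amplify the endogenous allele.
2. Alongside that, spot fivefold dilutions on low-adenine, adenine-free and fully supplemented plates, comparing colour at similar colony sizes. Real derepression should improve growth without adenine, relative to the supplemented plate.
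3. If RNA rises, repeat the ChIP at least three times at both dg and the reporter, with H3K9me2, H3K9me3, Swi6 and total H3. Chaperone mutants can lose nucleosomes, which lowers the signal without changing methylation per histone.
4. If RNA doesn't rise, put the mutations into an ade6-M210 strain without the reporter. A paler double there points to pigment or growth.

Decide what counts as synergy beforehand. If each single raises RNA threefold, independent multiplicative effects predict about ninefold in the double. A result well above that suggests overlapping functions, while one matching the stronger single suggests a shared pathway, provided you're below the clr4Δ ceiling. Those interpretations are safest with null alleles.

To make your labmate's case, you would then want distinct mechanisms, for example different effects on siRNAs or different epistasis with dcr1Δ and clr3Δ. For now, you can say that the double has an enhanced colour phenotype and a growth defect.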